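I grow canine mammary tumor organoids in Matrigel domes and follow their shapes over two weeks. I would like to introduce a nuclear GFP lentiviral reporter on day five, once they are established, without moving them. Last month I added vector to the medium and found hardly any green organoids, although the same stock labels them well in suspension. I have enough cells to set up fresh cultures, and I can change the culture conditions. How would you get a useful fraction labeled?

Change the gel before buying more vector. Set Matrigel blocks nearly all transduction, but mixing in alginate microgels largely removes that barrier, despite bulk alginate's reputation for tiny pores.

1. Prepare 0.5 wt% alginate with 0.1 wt% calcium carbonate. Add acetic acid dropwise at 1:500 and stir overnight at 1,000 rpm.
2. Blend for one minute, strain through 100 µm, and pellet at 20,000g for 20 minutes. Neutralize and equilibrate through two overnight medium exchanges, then pellet again.
3. Combine packed slurry 1:1 with Matrigel at 4 °C. Seed at a consistent, shallow depth and set at 37 °C for 5–10 minutes.
4. On day five, add vector to the medium. A few days later, count positive organoids and the labeled cells within them.

You can hope for eight or nine positive organoids in ten. Support is limited to human breast cancer organoids and one reporter, so pilot dose and exposure in your canine line with pure Matrigel, suspension-transduced and vector-free controls. Avoid extra alginate, which can alter the shapes you are measuring.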